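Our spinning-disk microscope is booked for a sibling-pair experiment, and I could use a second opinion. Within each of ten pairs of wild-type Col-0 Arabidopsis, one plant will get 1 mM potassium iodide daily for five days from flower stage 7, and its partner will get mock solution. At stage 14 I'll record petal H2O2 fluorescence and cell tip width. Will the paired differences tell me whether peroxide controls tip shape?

Pairing cannot separate two effects of one reagent. This iodide schedule also raises the petal superoxide signal, although the evidence is only unmeasured, single-dye pictures. Findings vary by lab, with staining falling in Arabidopsis roots that are pathogen-exposed or genetically overproduce ROS, so establish your own direction.

Divide each plant's petals between dihydroethidium for superoxide and CM-H2DCFDA for H2O2, holding each dye's exposure constant. Expect brighter dihydroethidium in the treated partners. Confirm that with nitroblue tetrazolium, and present tip width beside both paired differences, without assigning it solely to peroxide.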